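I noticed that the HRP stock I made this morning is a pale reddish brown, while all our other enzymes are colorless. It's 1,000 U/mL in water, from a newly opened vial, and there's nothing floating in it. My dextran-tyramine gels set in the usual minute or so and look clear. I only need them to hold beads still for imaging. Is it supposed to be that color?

Yes, that's the right color. HRP contains heme, which makes the powder brown and concentrated solutions a pale reddish brown. At 1,000 U/mL you typically have a few milligrams of protein per mL, which is plenty to see by eye. Most other enzymes have nothing in them that absorbs visible light, so they look colorless.

Your gels setting in the usual minute shows that the enzyme is working, and they look clear because it's so much more dilute in the final mix. There's nothing to test or remake, so go ahead and image your beads.

To keep the stock in good shape, store what you'll use in the next week or two at 4 °C in the dark, and freeze the rest in small single-use aliquots at −20 °C. Don't add sodium azide as a preservative, because it inhibits HRP. If the gels eventually start setting more slowly, make fresh diluted peroxide first, since that usually goes off before the enzyme does.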